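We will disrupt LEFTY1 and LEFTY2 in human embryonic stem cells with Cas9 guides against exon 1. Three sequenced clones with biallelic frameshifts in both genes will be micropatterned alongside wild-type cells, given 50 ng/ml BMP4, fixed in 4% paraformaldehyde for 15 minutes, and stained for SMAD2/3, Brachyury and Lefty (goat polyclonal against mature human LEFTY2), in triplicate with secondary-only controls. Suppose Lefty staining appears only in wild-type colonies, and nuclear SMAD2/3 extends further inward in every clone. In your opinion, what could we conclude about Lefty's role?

A cell near the colony edge responds to BMP4 and, over the following hours, helps start a Wnt and Nodal cascade. Nodal drives SMAD2/3 into the nucleus and induces both itself and its secreted antagonist Lefty. Without Lefty, a cell further inside should meet less opposed Nodal and respond where it would otherwise stay quiet. Nuclear SMAD2/3 decays over tens of minutes or longer, so a brief rinse and prompt fixation should preserve that state.

One concern is that an antibody raised against LEFTY2 might miss surviving LEFTY1. However, the human proteins are about 96% identical, so a polyclonal very probably sees both. The stain is also only supporting evidence, since both genes carry sequenced biallelic frameshifts, and a ribosome restarting downstream would make a product lacking the signal peptide needed for secretion. Even residual LEFTY1 would tend to weaken the phenotype rather than create it.

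A cell could also acquire altered signalling during editing and clonal expansion. That accident would have to recur in three clones and mimic loss of a Nodal antagonist each time, which is much less likely than the intended effect.

The result would support the conclusion that Lefty normally restricts the inward spread of Nodal-type SMAD2/3 signalling in BMP4-treated colonies. Brachyury will show whether mesodermal differentiation expands with it. The conclusion applies to LEFTY1 and LEFTY2 together, without separating their contributions or establishing how far either protein travels.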